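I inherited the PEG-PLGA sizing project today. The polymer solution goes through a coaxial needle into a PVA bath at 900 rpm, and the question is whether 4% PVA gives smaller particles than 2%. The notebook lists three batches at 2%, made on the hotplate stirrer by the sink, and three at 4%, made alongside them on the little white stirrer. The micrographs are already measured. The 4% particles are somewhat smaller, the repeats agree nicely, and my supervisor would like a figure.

Particle size records the agitation that the droplets actually experienced, and an rpm setting does not measure that. Motor behavior, magnetic coupling and plate design may all matter, and two models set alike can give means about a third apart. Here PVA and stirrer changed together, so I cannot yet credit either.

I am tempted to argue my way out. Diameter goes roughly as 1/rpm, and surely neither dial is hundreds of rpm off. But that calculation addresses only speed, which is just part of the agitation. The agreeing repeats are no help either, since each trio shares its stirrer's bias.

The cleanest course is to make everything on one stirrer, with the vessel, bar and needle fixed. A longer bar can give smaller, more uniform particles, and a wider inner needle slightly larger ones. I will make 2% PVA my reference, with three independent batches and at least 200 measured particles, and repeat it whenever hardware changes.

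To rescue the existing work, I must repeat at least one condition on the other stirrer. Since we want to keep using both, I will swap both conditions, three batches each. With batches as replicates, I will fit:

log(mean diameter) = formulation + stirrer + interaction.

Then I will check that 4% gives smaller particles within each stirrer. If the reduction differs, I will report it separately for each. Any figure shown before then gets a caption saying that both PVA and stirrer changed, however well the trend fits surfactant theory.

If we later need a particular size, I will tune speed and polymer concentration first on fixed hardware, then try several PVA levels and inspect shape, since too little can give large, rough particles.

I cannot simply subtract a third. The evidence for this bias is thin and its cause unmeasured, so I need its direction and size at our own speed and viscosity.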